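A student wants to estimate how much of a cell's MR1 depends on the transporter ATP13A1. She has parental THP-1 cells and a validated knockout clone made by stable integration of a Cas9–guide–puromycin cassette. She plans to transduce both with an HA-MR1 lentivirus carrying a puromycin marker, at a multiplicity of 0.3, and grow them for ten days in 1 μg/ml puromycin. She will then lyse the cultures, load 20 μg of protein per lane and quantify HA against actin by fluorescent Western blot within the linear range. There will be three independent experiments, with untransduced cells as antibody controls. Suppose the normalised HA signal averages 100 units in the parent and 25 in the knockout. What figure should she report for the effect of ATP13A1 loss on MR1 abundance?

Let's suppose that the apparent 75% reduction is wrong, although actin, linearity and the antibody controls all look fine. What could they miss? None tells us what fraction of each culture carries HA-MR1. We are relying on puromycin to make that fraction equal, but the knockout already has an integrated resistance cassette.

At a multiplicity of 0.3, Poisson statistics give us about 26% transduced cells. Puromycin removes the other 74% from the parental culture, while essentially all the knockout cells survive. Their untransduced majority contributes actin but no HA. Unless the original cassette has been silenced, this will happen in every repeat.

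How large is the effect? If ATP13A1 did nothing, we would expect about 26 units in the knockout against 100 in the parent. We have 25, so dilution accounts for virtually the whole difference. Correcting gives roughly 96% of parental expression, although that depends too heavily on the nominal multiplicity to publish.

She should therefore report no figure for ATP13A1 dependence from this experiment, and certainly not a 75% loss. We can confirm the problem by intracellular HA staining and by putting untransduced knockout cells in puromycin. She should then repeat with a different marker, such as blasticidin resistance, and check that vector copy numbers match.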